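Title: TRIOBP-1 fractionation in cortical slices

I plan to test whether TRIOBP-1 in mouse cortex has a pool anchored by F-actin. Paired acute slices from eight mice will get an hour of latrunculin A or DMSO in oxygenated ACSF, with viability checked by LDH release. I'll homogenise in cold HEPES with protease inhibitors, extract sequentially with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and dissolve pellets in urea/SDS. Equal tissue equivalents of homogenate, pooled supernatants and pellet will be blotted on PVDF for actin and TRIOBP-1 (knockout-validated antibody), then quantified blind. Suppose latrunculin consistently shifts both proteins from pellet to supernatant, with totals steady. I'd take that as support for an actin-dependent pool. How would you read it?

There are several ways for TRIOBP-1 to reach this pellet: it could be attached to filaments, aggregated, or trapped in debris. Because the protein is prone to aggregation, insolubility alone would tell us little. Here, though, we are interpreting the portion that moves when latrunculin sequesters actin monomers, and aggregates independent of actin have no obvious reason to respond.

Could the extraction remove the pool we want? High salt and sarkosyl can strip binding partners and dissolve some filaments, so we may retain only the more resistant structures. That would make a negative result hard to interpret. However, both arms receive the same buffers, and in your proposed outcome enough actin and TRIOBP-1 survive in the control pellet to reveal a difference. Pooling supernatants hides which step released the protein, but keeps all the released material in the accounting.

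Could the pellet signal simply have disappeared? Degradation or incomplete dissolution might lower it, but neither would readily produce a matching supernatant gain with steady totals. Loading equal tissue equivalents avoids distortion from changing protein content in each fraction, and the knockout-validated antibody makes mistaken identity unlikely. Slice injury could redistribute proteins, but pairing covers cutting damage and LDH checks for gross drug toxicity. Poor penetration would tend to shrink the effect, while the actin shift shows that the drug acted.

What remains open is the nature of the connection. TRIOBP-1 might bind filaments directly, attach through a partner, or belong to a structure that needs actin to stay intact. All three fit your wording, although the amount shifted need not equal the whole pool in living cortex.

I'd go ahead as planned and, with reasonable confidence, read that result as you do: support for a pool of TRIOBP-1 whose retention in the pellet depends on F-actin.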